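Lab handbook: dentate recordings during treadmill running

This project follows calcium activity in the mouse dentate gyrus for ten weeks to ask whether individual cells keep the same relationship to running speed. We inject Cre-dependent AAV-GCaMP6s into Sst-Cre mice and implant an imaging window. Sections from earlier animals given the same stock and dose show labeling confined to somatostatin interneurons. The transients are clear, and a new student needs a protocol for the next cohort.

Keep GCaMP6s and follow the usual protocol. Slow indicators can cause generalized seizures, often six to eight weeks after injection, when strongly expressed in dentate granule cells. That would justify giving up sensitivity for GCaMP6f. Here the indicator is confined to interneurons, so that cause is absent.

1. Inject the established stock at the established dose, because it already gives clear signals in the intended cells.
2. Allow the normal time for recovery and expression, so that baseline fluorescence is reasonably steady before you collect data.
3. Return to the same field with the same laser power and detector settings, so that sessions can be compared.
4. Correct motion, subtract background and calculate ΔF/F, because running shifts the tissue and cells differ in brightness.
5. Relate each cell's signal to speed and compare that relationship across weeks. Allow for the indicator's slow decay, which makes fluorescence linger after a mouse stops.
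6. Finish with routine histology to confirm the window position and the identity of the labeled cells.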